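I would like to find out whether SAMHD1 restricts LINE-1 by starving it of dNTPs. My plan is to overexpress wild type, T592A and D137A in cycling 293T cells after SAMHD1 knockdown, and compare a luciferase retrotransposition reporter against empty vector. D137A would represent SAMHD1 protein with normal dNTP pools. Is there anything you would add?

Add D207N and give it that role. In such cells, overexpressed D137A lowers dNTPs, though less than wild type does, despite its reported defects after purification. Outcomes vary by lab, so measure dATP and blot SAMHD1 for every construct at 48 hours, in three independent experiments. Interpret them only if wild type depletes and D207N equals vector.

Read retrotransposition separately from pools. Wild type and T592A deplete similarly here, yet of the two only T592A restricts strongly. Run the expanded panel with both readouts and D207N as the hydrolase-dead reference.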